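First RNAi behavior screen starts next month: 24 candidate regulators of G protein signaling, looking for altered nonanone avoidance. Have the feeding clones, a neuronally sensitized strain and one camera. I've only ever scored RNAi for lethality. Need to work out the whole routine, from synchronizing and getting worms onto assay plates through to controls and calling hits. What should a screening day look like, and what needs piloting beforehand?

Screen six clones daily, coded, with three plates each, plus empty vector and a positive control such as odr-3 RNAi. Beforehand, bleach adults and grow L1s at 20°C for about three days on induced bacteria (1 mM IPTG, 25 µg/ml carbenicillin).

On the day, wash adults three times, put about 100 centrally on each unseeded plate and wick dry, keeping time off food equal. Spot 1 µl nonanone opposite ethanol, photograph at 30 minutes and count each half. Film briefly beforehand to flag sluggish worms.

Pilot dilutions giving half-maximal avoidance in your sensitized strain, and confirm that the positive control works. If it doesn't, feed for two generations.

Run every clone on three days against same-day vector, correcting for 24 comparisons. Sequence hit clones and confirm with mutants. Negatives may just reflect weak neuronal knockdown.

With quinine, some RGS mutants switch from defective to hypersensitive as they fast. Nonanone may differ, so retest inhibitor hits beside vector, starting 10, 30, 45 and 60 minutes off food.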